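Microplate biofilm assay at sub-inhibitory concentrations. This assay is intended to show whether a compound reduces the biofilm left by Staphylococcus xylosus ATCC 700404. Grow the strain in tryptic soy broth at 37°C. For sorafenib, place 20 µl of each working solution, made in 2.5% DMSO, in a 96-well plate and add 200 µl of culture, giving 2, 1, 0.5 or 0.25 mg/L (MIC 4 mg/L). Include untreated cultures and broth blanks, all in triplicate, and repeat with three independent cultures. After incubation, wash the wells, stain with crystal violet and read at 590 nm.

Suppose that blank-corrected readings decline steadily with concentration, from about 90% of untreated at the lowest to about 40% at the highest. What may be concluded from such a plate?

Crystal violet reports the cells and matrix that remain attached after washing, which matches the stated aim. One possible confounder is DMSO, which the untreated cultures apparently lack. Adding 20 µl of 2.5% DMSO to 200 µl gives about 0.23%, a level unlikely to have much effect. It is also identical at every dose, so it cannot explain a decline from 90% to 40%. Solvent or slight dilution of the broth could contribute to the small drop at the lowest dose, which a vehicle control would resolve.

Slower growth is another consideration, since concentrations below the MIC can still reduce growth, particularly at half the MIC. This could account for part or even much of the decline, but it would explain why less biofilm remains without making the reduction false.

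The plate therefore supports the conclusion that sorafenib reduces the retained biofilm biomass of this strain in a concentration-dependent manner, by about 60% at 2 mg/L under these conditions. It does not establish a biofilm-specific mechanism, which would require growth measurements alongside, or show killing or removal of an established biofilm.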